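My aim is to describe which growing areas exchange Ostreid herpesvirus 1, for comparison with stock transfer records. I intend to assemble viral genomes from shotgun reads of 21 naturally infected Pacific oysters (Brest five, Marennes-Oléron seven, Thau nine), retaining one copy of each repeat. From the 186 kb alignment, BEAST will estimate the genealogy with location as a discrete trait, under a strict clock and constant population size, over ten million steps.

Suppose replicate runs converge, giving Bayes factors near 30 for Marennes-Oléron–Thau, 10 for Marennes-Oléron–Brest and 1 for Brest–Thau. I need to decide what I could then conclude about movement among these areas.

I could conclude that the sampled genomes support viral exchange between Marennes-Oléron and Thau strongly, and between Marennes-Oléron and Brest moderately. The Brest–Thau link would be unresolved. That pattern is consistent with Marennes-Oléron connecting the other two areas, and is a reasonable result to compare with the transfer records.

Each Bayes factor measures how far the data shift the odds that a link is needed in the model. Values of 30 and 10 raise those odds thirtyfold and tenfold. A value of 1 leaves them unchanged, so it is no evidence that Brest and Thau are isolated from each other. The numbers do not measure how much virus moves, and with one value per pair, they give no direction. Agreement between replicate runs, with adequate effective sample sizes, would mean that ten million steps was enough.

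Could uneven sampling have produced the pattern? Discrete trait models tend to favour heavily sampled places as ancestral locations, which would worry me if Marennes-Oléron supplied most of the genomes. Here the split is five, seven and nine, and the largest sample is from Thau, so the imbalance is mild and does not especially favour the apparent hub. The small total mainly limits my ability to detect infrequent exchange, which is another reason to leave Brest–Thau open.

The links describe lineage movement among the three places offered to the model. They do not identify the carrier or exclude passage through an unsampled site, and that is where the records add information. I will report all three Bayes factors and ask whether recorded transfers are likewise concentrated on the two routes involving Marennes-Oléron. A match would support stock movement as a plausible explanation for those connections.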